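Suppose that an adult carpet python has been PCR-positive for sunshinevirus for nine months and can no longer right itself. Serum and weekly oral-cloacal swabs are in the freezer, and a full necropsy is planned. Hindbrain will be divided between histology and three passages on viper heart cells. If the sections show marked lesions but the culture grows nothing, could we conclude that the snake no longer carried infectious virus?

The specimen has been chosen for its injuries, whereas the test requires something still capable of multiplying. Late in an infection these need not be found together. Damage accumulates and remains, and the host's response can add to it where little viable agent is present.

Here the hindbrain is being asked to speak for the whole snake. In pythons infected for months, it shows lesions consistently yet is a poor source of cultivable sunshinevirus. The reason is untested, although the injury may be partly immune-mediated. A negative culture is therefore expected even in an animal that is shedding, and reading it as clearance would be a mistake.

Virus is recovered most reliably from oral-cloacal swabs, and often from liver and kidney. Rank the stored swabs by qPCR, including the earliest, and take the one with the highest load. Vortex and clarify its fluid, pass it through a 0.45 µm filter, and culture it with antibacterial and antifungal agents. Give a second culture to pooled, homogenised and clarified liver and kidney, and keep the hindbrain for histology.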